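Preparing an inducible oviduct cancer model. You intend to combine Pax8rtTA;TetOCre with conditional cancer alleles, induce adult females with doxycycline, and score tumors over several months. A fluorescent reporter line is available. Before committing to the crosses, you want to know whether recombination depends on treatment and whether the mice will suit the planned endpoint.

An unlabeled oviduct in untreated mice does not establish tight control. This driver recombines in thymic epithelium with no doxycycline at all. When it activates the RB family inhibitor T121, with or without mutant p53, thymic overgrowth impairs breathing and kills nearly all mice within about two months. Uninduced T121 activation is the probable explanation, with a possible contribution from treatment.

1. List the tissues where your mutation could do damage, along with those that express the promoter. Always include the thymus.
2. Before adding cancer alleles, prepare treated reporters, never-treated reporters, and Cre-negative reporter littermates for background.
3. Section thymus and oviduct from each group and co-stain for epithelium. This locates recombination without identifying the responsible transgene or showing harm.
4. If treated oviduct has no label, troubleshoot induction and detection, then repeat.
5. If label appears only in treated oviduct, continue, but examine the thymi of your first mutants. Alleles recombine at different rates.
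6. If thymic epithelium has label, pilot the real genotype with and without doxycycline through the intended endpoint. Compare breathing and thymus weight against Cre-negative littermates, because untreated carriers can also be affected. In practice, deleting Brca1 or Brca2 with Pten and p53 does not enlarge the thymus, but other combinations need their own test.

If overgrowth limits the experiment, two routes work, though neither has been tested against alternatives.

For early disease, give six-week-old females 2 mg/ml doxycycline in drinking water for two weeks and collect one month after withdrawal, watching breathing throughout. With T121 plus one mutant and one deleted p53 allele, this captures tubal lesions and ovarian spread.

For wider metastasis, grafts of that genotype can disseminate through the peritoneum of nude mice, which lack normal T cell immunity. Recombine oviduct organoids in culture and transplant them into the ovarian fat pad.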